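Chemical treatments act on whatever is susceptible, including groups that the experimenter never had in mind.

DNA footprinting, for example, uses reactions that cut at guanine and adenine. A thymine substitute called aminoallyl-dU ought to be spared, yet it is cut too, by an unknown mechanism. The additional gel bands can throw off the numbering of the sequence.

Likewise, the iron added to support certain enzymes can rearrange their ring-shaped peroxide products, probably by splitting the oxygen–oxygen bond. The enzyme then gets credit for the wrong compound. Both methods manufacture something that is readily misread.

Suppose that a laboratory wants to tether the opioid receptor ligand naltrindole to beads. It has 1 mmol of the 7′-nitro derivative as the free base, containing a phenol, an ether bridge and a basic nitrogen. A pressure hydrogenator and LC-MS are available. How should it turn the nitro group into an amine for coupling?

Any reduction will expose all those groups to a mixture aimed at just one. The obvious recipe uses hydrogen and palladium on carbon, with hydrochloric acid for solubility. That acid seems as innocent as the iron, and the phenol as uninvolved as the modified DNA base.

However, this recipe can give an amine bearing one chlorine atom, probably on the phenol ring. No analogy would predict that, and the evidence is limited, with no established mechanism. Left undetected, the byproduct could put a second ligand on the beads.

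The laboratory should hydrogenate its free base in an acetic acid system, then inspect the crude in positive-ion mode. The target appears at 430.21. Before attributing anything else to over-reduction, it should check for chlorine's 34 Da gain, at 464.17 with a one-third-height companion at 466.17, and remove any such material before coupling.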